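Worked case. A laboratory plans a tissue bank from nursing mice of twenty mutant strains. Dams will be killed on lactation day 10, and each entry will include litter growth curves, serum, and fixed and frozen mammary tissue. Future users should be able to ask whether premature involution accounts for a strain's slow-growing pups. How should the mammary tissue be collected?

Begin with the fact that the organ to be banked comes in multiple copies, while the recorded outcome belongs to all of them together. If copies can deteriorate independently, keeping only one may preserve the healthy exception. Mixing them is no solution, because normal material dilutes the abnormal.

Here the copies are five gland pairs, and the joint outcome is litter growth. A bank holding only the customary inguinal #4 gland could lead user after user to reject involution, with the tissue that would have corrected them long since discarded.

The particular fact to know is that thoracic #3 glands can undergo premature involution while #4 glands in the same mouse show normal markers. This is unexplained, and its frequency across strains is unknown. The bank should therefore give the two positions equal standing.

Record suckled teats and pup deaths, and photograph all five pairs before dissection. Collect and weigh #3 and #4 from every dam, together with any abnormal gland and its control counterpart. Fix the left side and snap-freeze the right, first trimming muscle from #3 and removing the lymph node from #4. If the sides look different, divide each gland between the two treatments. Label every piece by position, never pool them, and issue both #3 and #4 to anyone investigating poor growth.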